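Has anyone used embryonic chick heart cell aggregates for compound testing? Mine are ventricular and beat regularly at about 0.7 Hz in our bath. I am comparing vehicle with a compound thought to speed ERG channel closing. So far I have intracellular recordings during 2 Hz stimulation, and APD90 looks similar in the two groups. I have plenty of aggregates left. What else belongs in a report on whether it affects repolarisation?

Your aggregates normally wait about 1.4 seconds between beats, and you are allowing them 0.5. Faster ERG closing could depolarise the late part of diastole that you have removed, probably changing channel availability for the next beat. Similar paced APDs therefore leave the question open.

Give equal standing to free-running and paced APD90, correcting for two tests. Collect a minute or two without injected current, then stimulate at 1 Hz until duration settles, and slower where possible. Count capture failures by group, because 2 Hz may have excluded your longest action potentials.

From at least ten successive steady beats, extract APD90, APD20, cycle length, maximum upstroke velocity and the voltage immediately preceding the upstroke. The most negative voltage alone can miss the change. Look for a higher take-off, slower rise and longer APD20, with the take-off gap closing under stimulation.

Should treated aggregates show longer APD but beat more slowly, compare those with similar cycle lengths. The mechanism is inferred from sparse human-cell work, so verify faster deactivation by voltage clamp.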